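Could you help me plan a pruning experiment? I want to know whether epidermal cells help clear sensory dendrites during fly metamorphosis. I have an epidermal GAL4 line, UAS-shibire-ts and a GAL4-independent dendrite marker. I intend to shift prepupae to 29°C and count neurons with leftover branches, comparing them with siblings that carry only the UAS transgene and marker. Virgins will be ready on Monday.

Add driver × background strain on Monday, with the same marker and temperature shift. A driver stock can block remodeling unaided, and your sibling comparison would credit that to shibire. At pupal neuromuscular junctions, repo-GAL4 alone can leave half or more undismantled. Whether your line affects dendrites is unknown until you score it.

Run all three genotypes together, even if another experiment must wait. Take the experimental fraction with leftover branches, subtract the larger control fraction, and bootstrap by animal. Should the driver alone impair clearance substantially, backcross or replace it before scaling up.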